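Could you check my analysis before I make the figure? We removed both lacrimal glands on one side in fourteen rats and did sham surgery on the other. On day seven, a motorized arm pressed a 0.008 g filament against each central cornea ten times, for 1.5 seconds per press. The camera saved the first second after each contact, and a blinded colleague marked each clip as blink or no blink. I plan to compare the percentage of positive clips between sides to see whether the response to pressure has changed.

Your plan fits these recordings. A simple blink count misleads when it mixes closures that begin under the filament with closures that begin just after it lifts. Early after gland removal, an eye may respond less to pressure while blinking frequently at withdrawal, and the mixed count can then suggest heightened sensitivity. Your clips end half a second before the arm retracts, so blinks following that retraction cannot have entered your colleague's marks.

Go ahead with the scores you have.

1. Keep the applications in which the tip met the central cornea and the lids were visible.
2. For each eye, divide the positive clips by the valid clips and multiply by 100.
3. Check that sham eyes respond to roughly half the presses, which leaves room to detect a rise or a fall.
4. Subtract each rat's sham percentage from its operated percentage, and report the mean difference with its confidence interval.

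Plot the paired values, and state in the legend that they represent blinks during the first second of pressure.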